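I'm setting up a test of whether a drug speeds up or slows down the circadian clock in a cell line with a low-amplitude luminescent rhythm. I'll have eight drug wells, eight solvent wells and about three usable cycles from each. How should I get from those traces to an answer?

Measure period five ways, because with rhythms this weak and brief, the same drug can look faster by one measure and slower by another. First remove an exponential trend and check rhythmicity by FFT (p < 0.05). Then take the raw traces, subtract a 24-hour moving average and smooth over 3 hours. Fit a damped cosine and time successive peaks, troughs, upward mean-crossings and downward mean-crossings. Compare groups on each using Bonferroni-corrected permutation tests. Trust a direction that several significantly support, unless another significantly contradicts it or either group is unreliably rhythmic. In those cases, write "unresolved."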